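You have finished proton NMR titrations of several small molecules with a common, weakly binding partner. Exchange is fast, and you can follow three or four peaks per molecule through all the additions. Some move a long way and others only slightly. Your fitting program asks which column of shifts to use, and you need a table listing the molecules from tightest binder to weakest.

Use all the columns. Choosing one proton can decide the ranking, while a plain average gives poorly determined values as much influence as good ones.

1. Tabulate every resolved, nonexchanging proton, noting any regions without a probe.
2. For diagnosis, fit each to δ = δ₀ + Δδmax·L/(Kd + L), with titrant concentration L in excess. If Kd approaches the observed molecule's concentration P, replace the fraction with [S − √(S² − 4PL)]/(2P), where S = P + L + Kd.
3. Examine each curve for saturation. Straight lines yield only Δδmax/Kd and support no ranking. Check pH, metal binding and reference drift before believing an early plateau or an outlier.
4. Expose unstable fits by refitting several hundred times with varied starting values and one random point removed. That spread understates uncertainty, so obtain confidence intervals from replicates or a bootstrap.
5. Make the main decision by plotting each proton's log Kd against its largest shift change. If the values agree, or the outliers have small or nearly linear shifts, fit the molecule's curves together with one Kd and individual δ₀ and Δδmax values. The more reliable, larger shifts then dominate. Rank on this Kd and display the individual values alongside it.
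6. If large, saturating shifts conflict, list an apparent Kd for each proton instead. Warning signs are intervals for log Kd differences that exclude zero, or systematic residuals in those curves under the shared fit.
7. Draw about 10,000 times from the bootstrap distributions, rank each draw, and count how often each molecule or probe takes each place.
8. Rerank without each proton in turn. If an order changes, call it probe-dependent and name the proton responsible.

Verify important orders by another technique. Pooling has support for proteins and cyclodextrin–drug complexes, but remains unvalidated for amino acids binding nucleotides.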